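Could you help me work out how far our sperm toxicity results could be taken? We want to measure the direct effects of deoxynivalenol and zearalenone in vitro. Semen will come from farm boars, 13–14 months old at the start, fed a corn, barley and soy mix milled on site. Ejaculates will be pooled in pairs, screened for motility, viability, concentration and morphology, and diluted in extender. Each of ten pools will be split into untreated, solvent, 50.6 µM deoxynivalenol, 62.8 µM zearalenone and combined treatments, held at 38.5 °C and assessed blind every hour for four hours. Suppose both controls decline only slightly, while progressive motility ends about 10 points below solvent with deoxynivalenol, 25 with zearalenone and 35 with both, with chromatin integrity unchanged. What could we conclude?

I'll start with the feed, since home-milled cereals can carry both toxins. Any prior exposure is shared by all five portions of a pool, so it cannot create the differences between them. Carry-over would have to approach the added doses to blur the comparison, whereas I would roughly expect nanomolar levels in semen, further diluted by extender, against tens of micromolar added. Prior exposure might alter sensitivity, but ejaculates that pass screening and hold their motility argue against substantial damage. A feed assay would be useful background only.

Next come the solvent, extender, warmth and hourly sampling. Solvent can perturb membranes, warm extender can drift in pH, and boar sperm dislike cooling on slides. Yet both controls experience the handling and decline only slightly, so these are too small to explain losses of 10 to 35 points, provided the combined treatment contains the same final amount of solvent.

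The tubes and any extender protein could bind some zearalenone, which is lipophilic. That would lower its free concentration and understate its potency, so I would report the doses as nominal, but it would not produce a false effect.

I would conclude that, if consistent across pools, each toxin directly reduces progressive motility under these conditions, with zearalenone having the larger effect at the doses tested. The combined 35-point loss matches the sum of 10 and 25, so it is consistent with additivity and gives no evidence of synergy. Formal interaction or potency claims would need dose-response curves. Unchanged chromatin means that this assay detected no damage within four hours, which is plausible for tightly packed sperm DNA and leaves membrane or mitochondrial injury open. I would stop short of claims about dietary risk or fertility, because these concentrations far exceed likely exposure in semen and the experiment bypasses both metabolism and sperm production.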